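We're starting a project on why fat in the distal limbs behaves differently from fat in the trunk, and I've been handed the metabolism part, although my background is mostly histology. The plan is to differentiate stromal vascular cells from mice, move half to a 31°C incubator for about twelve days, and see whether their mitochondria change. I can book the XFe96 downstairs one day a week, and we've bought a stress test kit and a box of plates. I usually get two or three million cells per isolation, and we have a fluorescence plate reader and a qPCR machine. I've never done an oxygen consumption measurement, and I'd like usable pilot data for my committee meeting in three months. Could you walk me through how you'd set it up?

I'd differentiate directly in the XF plates, since mature adipocytes replate poorly. Assay both groups at both temperatures, because 37°C can mask a higher maximum in cool-adapted adipocytes.

1. Spend month one optimizing. Seed 5,000, 10,000 and 15,000 cells per coated well, leaving corners blank, differentiate for seven days, and titrate FCCP (0.5 to 3 µM) per condition.
2. Split three or four staggered isolations between 31°C and 37°C, two plates each, with extra cultures for mitochondrial DNA and Adipoq qPCR.
3. Hydrate cartridges overnight. Run one plate per group at 31°C, then the others at 37°C, in XF DMEM with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. First equilibrate for 90 minutes at assay temperature without CO2.
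4. Inject 1.5 µM oligomycin, FCCP, then 0.5 µM rotenone/antimycin. Omit oligomycin in some wells, since it can suppress the maximum.
5. Normalize to DNA fluorescence and compare within each assay temperature, counting each isolation as one replicate.

Check raw oxygen traces early, because dense adipocytes can deplete oxygen and hide differences.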